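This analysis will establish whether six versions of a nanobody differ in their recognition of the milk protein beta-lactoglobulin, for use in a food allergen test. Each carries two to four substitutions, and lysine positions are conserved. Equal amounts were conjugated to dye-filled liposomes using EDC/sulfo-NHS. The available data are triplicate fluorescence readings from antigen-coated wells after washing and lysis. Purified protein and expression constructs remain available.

The customary first step would be to divide each reading by the parent's and call low ratios weak binding. That assumes equivalent conjugation, which conserved lysines cannot ensure. A functional nanobody may give no signal, probably because its substitutions reduce coupling or turn its binding loops toward the membrane. How often this happens is unknown.

Existing low readings will therefore be labeled unresolved. We will measure bound protein and test capture by a polyclonal anti-nanobody antibody. Poor capture will suggest underloading, while capture without antigen binding will leave both misorientation and true loss open.

The deciding comparison will use a single attachment site. All six nanobodies and the parent will receive a C-terminal Avi-tag, be biotinylated with BirA, and be cleared of free biotin. After a gel shift confirms labeling, each will be titrated onto portions of one streptavidin-liposome batch. Signals will be compared at a common molar loading that does not exceed the peak, alongside antigen-free blocked wells. Only deficits that survive this comparison will count as reduced binding.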